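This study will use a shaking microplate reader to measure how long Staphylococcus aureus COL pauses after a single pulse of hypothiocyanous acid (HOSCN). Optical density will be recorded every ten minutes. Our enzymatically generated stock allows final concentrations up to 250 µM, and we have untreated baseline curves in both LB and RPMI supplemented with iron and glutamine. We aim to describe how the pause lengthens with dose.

The usual choice would be RPMI, on the assumption that rich broth quenches oxidants, but that predicts the wrong ranking for HOSCN. Expect little delay in supplemented RPMI even at 250 µM, against a recoverable pause of one to two hours at 135–250 µM in LB.

Our primary analysis will therefore use LB, dosed from 0 to 250 µM at equal density and volume. Delay will be the extra time treated wells need to reach a fixed OD. Because evidence for this ranking is limited, each plate will also carry top-dose and buffer-only RPMI wells.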